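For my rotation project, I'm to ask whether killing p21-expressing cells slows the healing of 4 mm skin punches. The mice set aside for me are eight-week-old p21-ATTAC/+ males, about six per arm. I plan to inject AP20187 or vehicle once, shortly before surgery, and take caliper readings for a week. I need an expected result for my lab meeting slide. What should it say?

It should say that I expect no significant delay. These males are heterozygotes, and the early delay after a single pretreatment shows up in homozygotes. One copy may provide insufficient killing, though the apparent genotype difference could also be luck with small groups. Calipers alone won't tell me whether any cells died, and published results vary by lab, so I need my own check.

I'll keep the early injection, since waiting until day 3 produces no significant change through day 6. I'll fix it at 2 mg/kg intraperitoneally, 3 hours before the punch, and make days 1–3 my main readout. I'll ask for homozygotes too, so I can compare the size of the drug effect directly.

I also need a second full cohort for p21 staining 24 hours after injection. I'll count epidermis and dermis separately, looking for a partial dermal drop. If that drop is clear and resembles any in homozygotes, these mice will do. If it's weak, I'll try homozygotes with nothing else changed, and request homozygous breeders if they deplete clearly better.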